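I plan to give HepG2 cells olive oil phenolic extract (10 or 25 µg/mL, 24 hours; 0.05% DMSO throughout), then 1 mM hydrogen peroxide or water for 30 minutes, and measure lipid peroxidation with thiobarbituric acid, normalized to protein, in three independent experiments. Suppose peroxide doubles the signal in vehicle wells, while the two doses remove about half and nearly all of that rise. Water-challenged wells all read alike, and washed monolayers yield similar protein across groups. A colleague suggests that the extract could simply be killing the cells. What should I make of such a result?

Cell killing could lower this signal if damaged cells detached and left less membrane to oxidize, so your colleague's idea is worth checking against the numbers. To erase a doubling through cell loss alone, the high dose would have to remove roughly half the material. That would show up as less protein in the washed monolayers, and dividing by protein would largely cancel it anyway. Dead cells that stayed attached are a subtler possibility, but after 24 hours, injury on that scale should cause some detachment or shift the baseline in the water-challenged wells. You see neither. Dead membranes also remain oxidizable, and dying cells tend to show more peroxidation. Mild toxicity isn't excluded, but it is a poor explanation for nearly complete suppression.

I would also consider whether the phenolics act on the assay or the peroxide itself. General interference with color development should lower the water-challenged readings too, and washing leaves little extract to enter the heated reaction. If extract remains in the medium during the challenge, it could intercept some oxidant outside the cells. However, 25 µg/mL is very roughly 0.05 to 0.15 mM phenolics against 1 mM peroxide, so it is unlikely to consume most of the dose in 30 minutes. Trapping lipid radicals or binding iron could work at those concentrations, but both would be real protection.

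I would read the result as dose-dependent protection against peroxide-induced lipid peroxidation, as measured by thiobarbituric acid-reactive substances, with about half the rise prevented at 10 µg/mL and nearly all at 25 µg/mL. Show your colleague the protein values and the water-challenged wells, since together they argue well against killing. A parallel LDH release assay would let you state viability directly, but this reading doesn't depend on it. The experiment leaves open whether protection comes from direct antioxidant chemistry or strengthened cellular defenses.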